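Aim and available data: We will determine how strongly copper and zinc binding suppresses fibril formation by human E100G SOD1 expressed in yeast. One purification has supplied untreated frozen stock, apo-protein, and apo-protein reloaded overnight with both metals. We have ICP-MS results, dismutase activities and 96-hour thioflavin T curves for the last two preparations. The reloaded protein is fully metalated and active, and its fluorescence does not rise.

The usual analysis would contrast apo and reloaded curves and credit the metals. However, copper can irreversibly oxidize cysteines without affecting ICP-MS or activity, potentially exaggerating protection. We will therefore first count thiols in all three preparations by maleimide-PEG gel shift. We will also test reloaded protein under conditions that aggregate the untreated stock, and repeat after stripping its metals. Inhibition will be attributed to binding only if thiols are retained and aggregation returns. Otherwise, our primary comparison will be untreated versus apo-protein, reported with measured metal occupancy.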